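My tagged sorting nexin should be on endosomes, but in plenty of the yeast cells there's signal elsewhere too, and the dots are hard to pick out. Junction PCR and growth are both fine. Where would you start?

Start with what the extra signal looks like. Sorting nexins cycle on and off endosomes, so some cytosolic haze is normal.

1. If it's even haze, image log-phase cells in fresh glucose medium and take short z-stacks. Use the native promoter, since excess protein stays cytosolic.
2. If dots remain weak, the tag may hinder binding, which PCR and growth won't reveal. Check a cargo, such as Snc1 for Snx4, and try the other terminus with a flexible linker.
3. If the untagged parent glows too, it's autofluorescence. Use synthetic medium, with extra adenine for ade2 strains.
4. If the vacuole lumen glows, blot for free fluorophore. A vacuolar rim can be genuine PI3P binding.

If those check out, switch to mNeonGreen and confirm the dots against Vps8 or Vps21.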